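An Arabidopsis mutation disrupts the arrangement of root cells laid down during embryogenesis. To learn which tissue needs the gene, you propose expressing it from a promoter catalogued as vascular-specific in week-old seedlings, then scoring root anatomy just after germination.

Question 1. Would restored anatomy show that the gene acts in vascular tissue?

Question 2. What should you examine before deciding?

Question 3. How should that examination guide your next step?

Answer 1. It would be consistent with vascular action without establishing it. The anatomy arises in the embryo, whereas the catalogue describes seedlings. A promoter can be active in additional cells earlier on, and those cells could provide the rescue. In C. elegans, existing reporters for the excretory cell promoters pgp-12 and glt-3 are expressed in other embryonic tissues, which limits rescue experiments in just this way.

Answer 2. Examine a reporter for the identical promoter fragment at the copy number used for rescue, ideally in the rescuing lines themselves. Image entire embryos at every stage when the gene acts, looking especially outside the vascular precursors.

Answer 3. If other cells express it, repeat the rescue with a cleaner, similarly checked promoter, as a worm researcher would with the 785 bp T28H11.8 fragment, or analyze genetic mosaics. If expression stays within the vascular precursors throughout and the roots are restored, conclude that supplying the gene in that tissue is sufficient.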